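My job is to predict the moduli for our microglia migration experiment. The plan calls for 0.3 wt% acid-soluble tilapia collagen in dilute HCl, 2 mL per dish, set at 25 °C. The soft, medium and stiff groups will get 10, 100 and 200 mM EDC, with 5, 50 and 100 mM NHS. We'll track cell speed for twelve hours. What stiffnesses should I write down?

These groups are named for what goes into them, on the assumption that output keeps pace with input. But a network needs some minimum of linking to hold together, and its stiffness can't climb forever. Nor must the stretch in between be regular for every blend of reagents.

Our blend is 0.5 NHS per EDC, where this collagen responds nonlinearly. There's no known explanation, so I can't calculate numbers for it. Even at 0.1, where the curve is known, these doses are poor: 10 mM gives a thin, unstable layer of roughly 13 Pa, while 100 and 200 mM give about 1,500 and 1,650. The excess doesn't soften the gel, but adds little. Similar speeds in the upper groups could then persuade us that microglia ignore stiffness.

I'll send back predictions for a revised series, with NHS:EDC held at 0.1 and EDC at 22, 50 and 100 mM. Cast at constant salt with no neutralizing buffer, those should be near 145, 780 and 1,490 Pa. I'll mark the figures provisional until we've measured our own lot by parallel-plate rheometry at 37 °C, 24 hours after casting.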